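A microbiologist would naturally assume that normal growth implies normal amounts of a protein needed for it. Yet Mycobacterium marinum with its deleted esxB and esxA genes restored can grow well in amoebae without detectable EsxA, probably because a trace suffices.

Similarly, inhibiting cyclic AMP signalling in smooth muscle can reduce protein phosphorylation without changing the maximal effect on calcium, which probably requires only a small pool of kinase. In each case, an undemanding outcome conceals a large shortfall.

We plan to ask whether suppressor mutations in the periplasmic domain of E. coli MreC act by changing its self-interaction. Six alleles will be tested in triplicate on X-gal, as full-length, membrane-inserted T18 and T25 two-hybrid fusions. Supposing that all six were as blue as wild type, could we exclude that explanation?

This would again infer an undiminished input from an output that may need only part of it. Color stands where growth and calcium stood, and self-interaction is the unseen quantity. Full-length MreC mutants can look normal despite substantial defects, possibly through membrane crowding or bridging by partners. Six blue spots would therefore leave the explanation open, and excluding it could mean abandoning the right hypothesis.

To reveal weakening, retest the domain without its anchor, in the cytoplasm. Use residues 33–367 with N-terminal tags and no signal peptide, carrying each allele in both fusions. Provided that wild type signals strongly and immunoblots show intact mutant protein, lost color indicates a defect regardless of the full-length result. Confirm representative alleles by crosslinking full-length MreC in cells, and measure function separately, since weaker self-interaction can accompany either activation or inactivation.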